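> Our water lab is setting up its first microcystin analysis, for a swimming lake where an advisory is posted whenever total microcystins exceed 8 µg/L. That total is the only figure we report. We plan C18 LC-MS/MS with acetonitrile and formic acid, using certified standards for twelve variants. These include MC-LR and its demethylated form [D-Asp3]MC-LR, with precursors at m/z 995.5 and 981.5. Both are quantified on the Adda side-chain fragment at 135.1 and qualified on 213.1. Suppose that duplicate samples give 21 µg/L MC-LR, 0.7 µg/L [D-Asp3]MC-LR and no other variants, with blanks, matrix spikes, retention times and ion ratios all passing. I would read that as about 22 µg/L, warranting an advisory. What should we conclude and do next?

Your two results add to 21.7 µg/L, about 2.7 times the threshold, so the question is whether anything could have inflated that total enough to change the decision.

The shared fragments are the first thing to consider. Many microcystins give the 135.1 and 213.1 ions, but your precursors are 14 mass units apart and are easily separated by the instrument. Natural isotope peaks run heavier and cannot turn MC-LR into a signal at 981.5. Even if the smaller peak came entirely from an impurity or an artifact of MC-LR, removing it would leave 21 µg/L.

Another demethylated form, such as [Dha7]MC-LR, has the same mass as [D-Asp3]MC-LR and can elute close to it. That could put the wrong name on the minor peak, but it would still be a microcystin, and you report only the total. Resolving the isomers would change nothing for swimmers.

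Could the main peak be false or exaggerated? Acetonitrile and formic acid are routine for these toxins and offer no plausible route to creating MC-LR. Clean blanks argue against carryover or contamination from your standards, passing matrix spikes argue against substantial signal enhancement, and retention times and ion ratios support the identity. The duplicates also agree. An overestimate approaching threefold is very unlikely with certified standards and those checks passing.

Finally, twelve standards cannot cover every variant, and any toxin left inside unbroken cells would be missed. Both limitations would make the true total higher. They could matter for a result just below 8 µg/L, but here they only strengthen the case for action.

I am confident that your reading is right. Report total microcystins as about 22 µg/L, the sum of the variants measured, and post the advisory now. No further confirmation is needed before doing so, and your normal monitoring can determine when it is lifted.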